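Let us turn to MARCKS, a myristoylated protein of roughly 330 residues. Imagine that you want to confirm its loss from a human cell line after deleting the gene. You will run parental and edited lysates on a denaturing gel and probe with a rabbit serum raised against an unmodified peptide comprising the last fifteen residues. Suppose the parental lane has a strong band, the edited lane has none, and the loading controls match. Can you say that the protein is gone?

Look at where the peptide comes from. Those are the last fifteen residues, and the myristate sits on Gly2, at the opposite end of the chain.

The position matters because of what can happen with a serum raised against an unmodified N-terminal peptide. There, acylation that depends on Gly2 can block recognition, so an intact protein gives no band. You deal with that by measuring total protein through an epitope far from the lipid.

Here you are already using such an epitope. On a denatured chain, about three hundred residues separate the antibody's binding site from the acylated end. Whether the interference comes from myristate itself or from palmitate attached near it makes no difference to an antibody that binds at the C terminus. Your parental lane also shows the serum detecting the protein as these cells make it.

So read this western in the ordinary way. With a strong parental band, matched loading and an empty edited lane, you report that MARCKS is undetectable and take the edited line forward.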